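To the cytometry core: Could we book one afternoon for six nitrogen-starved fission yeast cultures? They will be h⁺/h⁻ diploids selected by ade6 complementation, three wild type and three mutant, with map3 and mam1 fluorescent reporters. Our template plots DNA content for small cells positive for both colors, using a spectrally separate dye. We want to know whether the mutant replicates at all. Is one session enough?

Reply: Dye spilling into the reporter channels would be the usual concern, but you have chosen well-separated spectra.

Your strains are selected for one property while the response depends on another, which can leave bystanders in a pooled measurement. Complementation secures diploidy, yet some cells express just one mating type or mate, probably because mat1 still switches. In a whole-culture profile, the former should imitate a replication block, while the latter swell the higher peaks. That is why bulk comparisons normally call for nonswitching H1Δ17 diploids.

To mislead you, though, those cells have to reach the histogram. Your template admits only small cells expressing both mating-type reporters, and conventional diploids analyzed that way give the same qualitative conclusions as nonswitching ones. Your question is qualitative, so keep your strains and template, and bring all six cultures to one session.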